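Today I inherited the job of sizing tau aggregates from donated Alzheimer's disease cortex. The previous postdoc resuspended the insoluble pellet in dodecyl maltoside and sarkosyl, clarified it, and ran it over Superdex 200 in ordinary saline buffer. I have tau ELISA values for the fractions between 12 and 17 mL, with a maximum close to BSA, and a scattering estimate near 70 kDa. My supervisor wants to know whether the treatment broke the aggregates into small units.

I notice that 70 kDa is also about what the micelles would weigh, and that the running buffer had no detergent. Under those conditions, large rodent prions can elute near BSA, seemingly held on the matrix until micelles sweep them off. Late-disease protease-resistant prions are mostly hundreds of kilodaltons to megadaltons, depending on the lab, while early or in vitro amplified ones can really be small. Even for prions the reports are mixed, and I can't carry those sizes over to tau. I have to test it.

My priority is a measurement with no resin in it. I'll run the load and the peak on sucrose velocity gradients next to tau monomer and size standards, including a gradient with detergent. I'll match sample density to the top of the gradient so that I don't create aggregates at an interface. Small units should stay up near the monomer.

Next I'll redo the column, since the existing assay window is too narrow. I need everything from ahead of the void to long after the micelles, labeled by volume only.

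A matched detergent-only injection follows. If it gives the same scattering peak, I can't credit that mass to tau.

Then I'll put both detergents in the running buffer. Earlier elution would suggest that tau had been sticking, and I shouldn't assume it reassembled.

I'll also assay fractions before and after 300 kDa ultrafiltration, treating any loss as supporting evidence because tau might bind the membrane.

If we need a number, I'll spin sample and standards for a fixed time at several forces without a gradient. For each, I'll find the force giving a top-to-bottom supernatant concentration ratio of 0.5, then extrapolate from the standards' fit of log mass against log force. Elongated or lipid-bearing particles will probably read low.

Should the methods disagree, I'll report the sedimentation bound with source, stage and standards. Today's answer is "size undetermined".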